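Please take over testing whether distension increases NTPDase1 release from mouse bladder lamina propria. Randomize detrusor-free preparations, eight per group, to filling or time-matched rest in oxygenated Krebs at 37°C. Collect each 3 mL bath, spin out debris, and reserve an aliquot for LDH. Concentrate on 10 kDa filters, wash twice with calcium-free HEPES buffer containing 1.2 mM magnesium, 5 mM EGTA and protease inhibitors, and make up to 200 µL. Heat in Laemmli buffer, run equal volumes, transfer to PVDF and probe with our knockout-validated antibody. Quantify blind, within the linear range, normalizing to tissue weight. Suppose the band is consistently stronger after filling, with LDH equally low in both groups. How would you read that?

A stronger band means more NTPDase1 reached the gel, so I need to consider whether filling could achieve that without increasing release. Damage is the obvious route, because stretching a dissected preparation might rupture cells and scatter membrane. Equally low LDH argues against that, particularly since the aliquot is taken before filtration and washing. It cannot exclude a few injured cells, but substantial lysis seems unlikely.

Next I wonder whether the two sets of baths would be recovered differently. NTPDase1 is roughly 70 to 80 kDa when glycosylated, so a 10 kDa filter should retain it well. Dilute protein can stick to filters, and a richer bath might lose proportionally less. Still, both groups contain similarly dissected tissue shedding background protein for the same time, and nothing here suggests a recovery difference large enough to create the result. Fixed starting and final volumes, equal loading volumes and tissue weight normalization suit the question. Loading equal protein could actually erase a real increase.

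The calcium-free EGTA buffer would deserve attention in an activity assay, because the enzyme needs divalent cations. Here the protein is denatured and detected by antibody, so catalytic activity is irrelevant. The chelator also arrives after the tissue is gone and cannot provoke release. Knockout validation and linear-range quantification make mistaken identity and saturation unlikely.

Finally, NTPDase1 has two membrane anchors, and a debris spin will leave small vesicles in suspension. The band could therefore represent vesicle-bound protein, but that still counts as release from the tissue.

I would keep the protocol as it stands and read the result, with reasonable confidence, as distension increasing NTPDase1 release from these detrusor-free preparations, with a low risk that cell rupture explains it. That reading concerns the amount of protein in the bath and leaves its activity, cellular source and release route open.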